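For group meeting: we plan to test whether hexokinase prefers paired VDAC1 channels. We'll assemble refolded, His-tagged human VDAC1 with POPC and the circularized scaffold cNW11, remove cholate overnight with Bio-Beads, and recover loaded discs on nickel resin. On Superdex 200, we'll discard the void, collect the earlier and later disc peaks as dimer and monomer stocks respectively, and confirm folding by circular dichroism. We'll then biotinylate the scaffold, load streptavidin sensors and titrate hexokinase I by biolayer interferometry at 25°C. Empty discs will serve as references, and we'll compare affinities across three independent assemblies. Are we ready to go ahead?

Our comparison depends on the earlier peak holding two channels per disc and the later peak holding one. But cNW11, besides stabilizing the bilayer, fixes its circumference. A second VDAC1 barrel mostly replaces lipid inside the same ring and protrudes very little, so it should barely change the hydrodynamic size. Discs with one and two channels will probably elute together on Superdex 200. An earlier peak could instead contain stuck-together discs or oversized particles, even after we discard the void. We could then compare two similar mixtures and wrongly conclude that hexokinase has no preference.

Nothing downstream would expose that. Nickel resin captures any disc with a tagged channel, circular dichroism reports folding regardless of copy number, and three assemblies would reproduce the same misassignment.

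Other components seem less troublesome. Bio-Beads take up some lipid, and residual cholate could disturb binding, but the two columns should remove gross aggregates and remaining detergent. POPC may bind hexokinase's hydrophobic N-terminus, which empty discs reasonably account for. Biotinylation matters more: if we use an amine-reactive reagent on assembled discs, it will also modify VDAC1 lysines, possibly altering the binding surface or tethering it against the sensor. Even true pairs may be antiparallel, so an eventual null result would apply only to channels sharing a disc.

We aren't ready for the titrations. We'll make one pilot assembly with scaffold biotinylated beforehand, then establish what each peak contains, using SDS-PAGE against known amounts of both proteins alongside mass photometry. We need single discs with about one VDAC1 per two scaffolds in one stock and two per two in the other. If we find that, we proceed, and otherwise these peaks cannot serve as our monomer and dimer stocks.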